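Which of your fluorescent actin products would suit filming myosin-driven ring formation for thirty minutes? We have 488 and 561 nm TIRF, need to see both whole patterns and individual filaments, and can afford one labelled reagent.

I'd choose rhodamine phalloidin, from any supplier, and use it on unlabelled actin with your 561 nm line. It is bright, affordable and stabilises the filaments. Alexa Fluor 568 phalloidin is a good, more photostable alternative if the budget allows.

One label covers both scales. Stabilise one batch of filaments with equimolar fluorescent phalloidin and another with plain phalloidin, then mix just before use. Start with 1 to 2% labelled filaments for following individuals, or 10 to 20% for whole patterns.

To last thirty minutes, seal the chamber and use oxygen scavengers, ATP regeneration and low laser power. Take a 100 ms exposure every 5 to 10 seconds, with short, fast bursts for tracking.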